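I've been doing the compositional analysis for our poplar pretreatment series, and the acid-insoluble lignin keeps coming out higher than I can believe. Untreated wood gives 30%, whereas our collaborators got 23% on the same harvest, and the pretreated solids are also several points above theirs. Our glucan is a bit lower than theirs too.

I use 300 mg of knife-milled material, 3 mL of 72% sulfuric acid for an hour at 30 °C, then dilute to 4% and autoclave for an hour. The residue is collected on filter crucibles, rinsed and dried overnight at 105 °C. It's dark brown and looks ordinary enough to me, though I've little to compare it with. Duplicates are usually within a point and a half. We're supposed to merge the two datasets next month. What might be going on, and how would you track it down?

I suspect incomplete hydrolysis, since leftover cellulose raises lignin and lowers glucan, though extractives may contribute too.

1. Coarse or poorly stirred particles resist the acid. Use dry 20–80 mesh material, stir every 5–10 minutes, and verify the acid strength and 121 °C hold.
2. Extractives can weigh as lignin, especially in untreated wood. Extract with water, then ethanol.
3. Ash and retained acid add weight. Rinse with hot water until neutral, then subtract the ash left at 575 °C.

First compare calculations with your collaborators, including moisture, ash and extractives corrections. Then run extracted and unextracted wood in triplicate with thorough stirring. Rehydrolyse a spare residue too, as substantial glucose release confirms incomplete digestion.

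If the gap persists, swap milled samples and run a shared reference material before merging.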